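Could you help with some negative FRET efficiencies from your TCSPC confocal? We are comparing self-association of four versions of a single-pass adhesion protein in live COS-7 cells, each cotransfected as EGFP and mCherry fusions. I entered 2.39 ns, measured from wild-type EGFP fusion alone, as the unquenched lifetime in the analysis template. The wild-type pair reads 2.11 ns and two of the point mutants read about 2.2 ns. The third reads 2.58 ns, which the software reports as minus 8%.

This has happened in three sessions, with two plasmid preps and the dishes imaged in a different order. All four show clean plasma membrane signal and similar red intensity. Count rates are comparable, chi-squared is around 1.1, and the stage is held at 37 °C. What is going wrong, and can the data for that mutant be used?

Most likely, 2.39 ns is the wrong reference for that mutant. FRET only shortens the lifetime, so its baseline is probably at least 2.58 ns. Even a mutation far from the tag can shift that baseline despite normal trafficking, for reasons that are unclear.

Measure all four EGFP fusions alone alongside their pairs in every session, and recalculate each against its own donor, using amplitude-weighted means. If this mutant alone reads about 2.58 ns, it has no detectable FRET, and if longer, some remains. If it reads 2.39 ns, check mCherry-only and untransfected cells for long-lived green background. Sequence its EGFP too, since both preps would share a tag mutation. If its baseline differs, record its emission spectrum, since a shift would affect crosstalk corrections and the Förster radius.

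The data should be usable if your settings are unchanged and wild type still reads 2.39 ns. Don't call this mutant disruptive yet, since a baseline near 2.9 ns would give it about as much FRET as wild type. The other two efficiencies could also shift.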